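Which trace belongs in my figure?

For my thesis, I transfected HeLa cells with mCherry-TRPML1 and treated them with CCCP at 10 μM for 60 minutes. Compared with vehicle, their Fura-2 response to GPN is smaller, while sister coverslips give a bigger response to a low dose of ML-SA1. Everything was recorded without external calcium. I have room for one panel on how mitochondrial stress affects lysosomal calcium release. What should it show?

Best answer: The telling detail is that your agonist peak grew while the store apparently shrank. That pairing suggests TRPML1 was already active during pretreatment. An hour of mitochondrial ROS raises its open probability, letting calcium seep out, yet ML-SA1 then drives release fast enough to overcome the partial loss. Overexpression does not automatically make store content the limiting factor.

Show both probes side by side, each baseline-subtracted and divided by its own vehicle response. GPN alone would misleadingly imply weaker channel-mediated release. Describe the leak as inferred, and look for increased basal current in patched endolysosomes.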